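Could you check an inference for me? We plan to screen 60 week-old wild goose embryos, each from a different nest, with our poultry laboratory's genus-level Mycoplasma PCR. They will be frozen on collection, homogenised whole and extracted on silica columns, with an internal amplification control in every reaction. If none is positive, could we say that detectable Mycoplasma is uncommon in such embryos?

Inhibition is the usual worry, but your internal control will expose it.

You are moving a routine to a new host, where microbes may occupy different organs. That produces false reassurance when the routine samples one part of the body and leaves the colonised part behind. It happens in healthy wild geese, whose mycoplasmas are found mainly in the cloaca, so that poultry-style throat swabs miss most carriers and cloacal swabs are needed.

Your homogenate, however, includes the entire embryo. No organ is left behind, so there is no sampling site to get wrong.

Go ahead as planned and read the negatives in the ordinary way. With 60 independent embryos and valid controls, you could report that detectable Mycoplasma DNA is uncommon at this stage, with an upper 95% confidence limit of about 5%.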